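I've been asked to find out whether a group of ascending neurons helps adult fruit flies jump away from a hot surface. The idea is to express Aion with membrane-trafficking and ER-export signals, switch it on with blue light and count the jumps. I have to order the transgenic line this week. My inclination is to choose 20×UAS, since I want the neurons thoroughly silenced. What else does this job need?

I should rethink that order. In larvae, this construct at 20×UAS weakens nociceptive behaviour before any activating light, and 5×UAS is sufficient for light-induced inhibition. That comes from just one assay on one interneuron pair. Whether adults share the problem is unsettled, so I can't assume my unlit flies will be normal. I'll order 5×UAS and count jumps before the first blue pulse, alongside identically reared flies missing only Aion. If they match, I'll go on to silencing. If the Aion flies jump less, I'll try lowering expression first.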